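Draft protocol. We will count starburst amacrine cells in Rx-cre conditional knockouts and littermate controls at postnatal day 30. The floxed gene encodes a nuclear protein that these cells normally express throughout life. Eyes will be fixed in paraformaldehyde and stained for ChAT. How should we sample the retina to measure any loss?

Comments. The draft takes an animal's genotype to describe all its cells. Cells that a tool misses blur the contrast between groups. Likewise, soon after a mouse heart attack, a fluorescent reporter overlooks most activated fibroblasts, probably through delay, leaving them in the "negative" sample.

Here, undeleted cells would conceal part of the loss. Rx-cre can be complete nasally yet mosaic elsewhere, including where standard dorsoventral sections pass. Evidence is thin, so verify the pattern.

1. Mark orientation before enucleation, recording left or right.
2. Map the target protein in wholemounts, and choose regions by deletion alone.
3. If the map agrees, section nasotemporally through the optic nerve head.
4. Report nasal counts separately, matching control region and eccentricity.
5. Co-stain surviving starburst cells for the target protein to identify escapers.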